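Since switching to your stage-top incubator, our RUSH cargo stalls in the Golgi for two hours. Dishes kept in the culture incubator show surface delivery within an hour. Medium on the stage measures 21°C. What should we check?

The cold medium is almost certainly responsible, since around 20°C cargo accumulates in the trans-Golgi network.

First check that the base and lid heaters are connected, enabled and set to 37°C. If the display reads 37°C but the chamber is cold, suspect a misplaced or faulty sensor. If only the dish is cold, check its seating, close lid gaps and reduce excessive gas flow. Immersion objectives also draw away heat and need their own heater.

Preheat for at least 30 minutes, use warm biotin medium, and confirm 37°C with an independent probe at the centre of a spare dish. Stalled cargo should reach the surface within 30 to 60 minutes of warming.

If the chamber stays cold, send support the set, displayed and measured temperatures, and use fixed time points from your culture incubator meanwhile.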